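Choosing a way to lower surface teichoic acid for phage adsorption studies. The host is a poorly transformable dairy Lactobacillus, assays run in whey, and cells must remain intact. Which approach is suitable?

I'd grow the cells with a subinhibitory dose of tunicamycin, then wash them and measure adsorption in whey. At low doses it preferentially inhibits TagO, the first step of wall teichoic acid synthesis, so you need no genetics and the cells stay whole. First check that your strain makes wall teichoic acid, since some dairy lactobacilli, notably in the casei group, carry mainly other wall polysaccharides. Lipoteichoic acid is not directly targeted.

1. Dissolve tunicamycin in DMSO and test twofold steps from about 0.05 to 10 µg/mL in your usual growth medium, with a matched solvent control. Sensitivity varies by strain, and higher doses also inhibit peptidoglycan synthesis.

2. Grow for at least four or five generations to dilute out the old wall, and harvest all cultures at the same growth phase.

3. Confirm depletion by measuring phosphate in SDS-washed walls or by Alcian blue and silver staining of extracted polymer on a gel. Choose the lowest dose giving a clear reduction with good viability, and check for clumping by microscopy.

4. Resuspend equal cell amounts in clarified whey at fixed pH and calcium. Add phage at a multiplicity of about 0.01, then titre free phage over 15 minutes, including a cell-free control. Keeping it short limits both polymer resynthesis and phage replication.

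If tunicamycin does little, select spontaneous phage-resistant mutants, screen for poor adsorption, and sequence them. They give stable material without transformation, although they often alter the polymer's sugar decoration rather than its amount. Concanavalin A masking is a quick supporting test for glucosylated teichoic acid, but it agglutinates cells and whey glycoproteins can compete. I'd avoid acid or alkali extraction, which damages cells, and phosphate limitation, which is hard to impose in rich media.

Tunicamycin can also affect other wall polysaccharides and S-layer attachment, so before calling teichoic acid the receptor, check that adsorption falls with measured depletion and recovers after drug-free growth.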